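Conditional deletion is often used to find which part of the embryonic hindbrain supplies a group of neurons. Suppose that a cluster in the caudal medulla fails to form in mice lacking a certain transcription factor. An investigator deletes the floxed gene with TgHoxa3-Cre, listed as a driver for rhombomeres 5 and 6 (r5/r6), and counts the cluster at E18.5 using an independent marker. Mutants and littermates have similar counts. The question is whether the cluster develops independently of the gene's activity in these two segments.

A deletion tests only the territory in which Cre acts. TgHoxa3-Cre recombines r5 and rostral r6 but spares caudal r6, where progenitors keep the gene and can produce an entire normal population. Efficient deletion in an r5 derivative offers no reassurance, since that control lies outside the spared region. The appropriate test uses MafB-Cre, which covers r5 and all of r6.

First, breed MafB-Cre, TgHoxa3-Cre and the r3/r5 driver Egr2-Cre separately to one reporter strain. A nuclear reporter is easiest to score alongside transcription factor staining.

Second, collect matched embryos at the stage when the neurons are specified, such as E11.5. Take the caudal edge of the Egr2-Cre r5 stripe as the r5/r6 border, and measure how far the other two domains extend beyond it. Signal next to the otic vesicle is insufficient proof of complete coverage.

Third, calculate for every animal and driver the number of cells carrying both reporter and marker, divided by the total carrying the marker.

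Fourth, read the lines together. A cluster labeled by all three comes from r5, and one labeled by only MafB-Cre and TgHoxa3-Cre comes from rostral r6. Label from MafB-Cre alone suggests caudal r6. An outside origin is supported when MafB-Cre, with its coverage verified, leaves the cluster unlabeled. Incomplete labeling can mean mixed ancestry or mosaic recombination.

Fifth, look for late Cre expression in the cluster, because some differentiated neurons and microglia express MafB.

Finally, repeat the deletion with each driver where possible. Loss of the cluster with MafB-Cre alone would corroborate a caudal r6 source. Collect before birth, since the broader deletion can kill newborns even when the narrower one does not.

The evidence for these boundaries is limited, and caudal r6 assignments depend largely on differences between drivers. Reporter and genetic background may shift the edge, so each colony needs its own map.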